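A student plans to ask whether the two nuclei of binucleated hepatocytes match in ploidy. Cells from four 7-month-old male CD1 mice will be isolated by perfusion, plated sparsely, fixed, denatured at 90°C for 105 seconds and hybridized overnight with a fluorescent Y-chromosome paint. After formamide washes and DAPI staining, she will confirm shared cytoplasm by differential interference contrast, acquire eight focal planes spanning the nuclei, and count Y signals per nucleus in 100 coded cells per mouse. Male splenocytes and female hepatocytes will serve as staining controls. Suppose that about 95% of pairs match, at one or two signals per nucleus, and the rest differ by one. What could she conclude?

Let's start with what we're counting. A diploid male nucleus carries one Y and a tetraploid nucleus carries two, so binucleated cells with equal nuclei should read one-and-one or two-and-two. Sparse plating and differential interference contrast help us avoid pairing nuclei from neighbouring cells.

Now, could the counts mislead us? Two Y territories might overlap, one might fail to hybridize, or a single territory might look split. Each would make equal nuclei appear to differ by one. An error rate of roughly 2.5% per nucleus would produce about 5% mismatched pairs, and that is quite believable for this kind of staining. The focal planes reduce the problem, while the splenocytes and female cells check sensitivity and specificity, although splenocytes tell us little about resolving two signals in a large nucleus.

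Could the same errors manufacture the agreement? Suppose that a third of the cells really had one diploid and one tetraploid nucleus. We would have to miscount most of those cells in just the right direction, while counting the truly matched ones almost perfectly. Scattered errors mostly break matches, and a general failure to resolve two signals doesn't fit with our seeing two-and-two pairs.

We should also ask whether Y stands in for the whole genome. Gaining or losing a Y would change the count without changing ploidy, and we would miss changes in other chromosomes altogether. That limits claims about aneuploidy, but it would have to be implausibly common to conceal widespread twofold differences between nuclei.

So she can conclude that, in these mice, the two nuclei of a binucleated hepatocyte nearly always match in ploidy as judged by Y number, being both diploid or both tetraploid. The remaining 5% or so could easily be counting error, so she shouldn't call those cells mixed in ploidy without an autosomal probe or a measurement of DNA content.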